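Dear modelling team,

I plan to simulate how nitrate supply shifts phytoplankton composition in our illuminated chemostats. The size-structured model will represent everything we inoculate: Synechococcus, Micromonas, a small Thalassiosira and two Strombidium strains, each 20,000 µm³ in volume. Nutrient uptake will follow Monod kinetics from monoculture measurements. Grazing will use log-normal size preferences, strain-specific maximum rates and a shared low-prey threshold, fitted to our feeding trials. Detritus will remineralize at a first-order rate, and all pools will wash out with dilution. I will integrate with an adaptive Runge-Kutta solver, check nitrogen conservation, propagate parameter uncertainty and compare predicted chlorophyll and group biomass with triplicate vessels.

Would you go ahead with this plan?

Your model moves nitrogen from nitrate through algae and ciliates to detritus, and most of those steps seem defensible. Monod kinetics neglect nutrient storage, but that matters less near chemostat steady state. First-order remineralization is a reasonable stand-in for bacteria. Equal ciliate volumes imply similar size preferences, yet the feeding trials and separate maximum rates give those terms an empirical basis. Chlorophyll per cell will vary with nitrate, although your group biomass comparison should expose that.

The less secure step is what happens to prey after ingestion. Many Strombidium species keep working chloroplasts from their food, including green flagellates, while others digest them outright. Cell volume does not tell you which kind you have. In illuminated vessels, either strain might retain Micromonas plastids, so chlorophyll that the model treats as destroyed would remain in your samples. As a rough estimate, 50 pg per ciliate at 20 cells per millilitre gives 1 µg per litre, which could matter in a heavily grazed, low-nitrate vessel.

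The larger risk is that those plastids keep fixing carbon. This can cover respiration, improve growth efficiency and sustain ciliates at prey densities where a strict heterotroph would wash out. Grazing pressure and nitrogen recycling would then differ along the very gradient you are studying. Feeding trials measure ingestion and would miss this benefit, and nitrogen would still balance perfectly in the wrong model.

I would add one check before fixing the model structure: test each strain for plastid retention on your prey mixture, looking for persistent chlorophyll autofluorescence and better survival in light than darkness after prey removal. Give any retaining strain a decaying plastid pool that contributes to photosynthesis and total chlorophyll; otherwise, proceed as written. I am confident that the risk is real for this genus, but unsure whether it applies to your strains on this diet.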